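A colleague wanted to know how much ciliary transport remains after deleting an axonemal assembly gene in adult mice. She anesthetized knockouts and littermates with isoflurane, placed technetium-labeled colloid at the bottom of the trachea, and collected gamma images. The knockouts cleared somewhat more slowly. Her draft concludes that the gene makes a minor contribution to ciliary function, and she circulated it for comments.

An anesthetized mouse moves mucus toward its mouth simply by exhaling. Even with completely immotile cilia, it can clear large-airway tracer at around 80% of the normal rate. The draft's mild phenotype is therefore compatible with total ciliary failure.

Subtracting an immotile group's rate would not rescue the data. Airflow dominates when cilia fail but contributes little extra when they beat. The essential change is to repeat the measurement with breathing stopped in both genotypes.

1. Give a ketamine/xylazine overdose and confirm death before delivering any tracer. Leave the airways intact and continue at once, with the same delay for every mouse.
2. Hold the body horizontal at 37°C until imaging ends.
3. Insert radioactive alignment markers under the skin. Slowly place about 150 nL of technetium-99m sulfur colloid (about 10 µCi) near the bifurcation.
4. Begin a 15-minute acquisition within about 30 seconds, excluding the stomach from view.
5. Compute percent cleared as 100 × (1 − remaining counts/initial counts). Fit the fast initial phase, usually five minutes, confirming the window on littermate curves.
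6. Report 100 × knockout slope/littermate slope, using only euthanized animals.

Results from other laboratories are mixed, so verify the assay locally. Littermates should stay near their live rate, roughly 8–11% per minute depending on the site, and mice with known immotile cilia should clear almost nothing. If littermates are sluggish, look for cooling, delay or cannula injury. Use pilot variance to set group sizes.

The existing recordings still describe total clearance under isoflurane, which can alter the apparent deficit by slowing respiration. Any further live group needs standardized anesthetic and posture, plus individual breathing rates.

Finally, confine the conclusion to proximal airways. An intermediate transport value is not known to correspond proportionally to partial ciliary function.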